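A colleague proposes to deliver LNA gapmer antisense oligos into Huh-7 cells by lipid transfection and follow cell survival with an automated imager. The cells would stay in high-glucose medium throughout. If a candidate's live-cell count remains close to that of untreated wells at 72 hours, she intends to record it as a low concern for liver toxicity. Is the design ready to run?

It needs one control plate first. With calcium-enhanced uptake in Huh-7 cells, glucose masks much of the killing that galactose reveals for one gapmer whose liver-targeted form is hepatotoxic in mice. Should that carry over to transfection, she would pass harmful oligos.

Compare glucose medium with matched glucose-free medium containing 10 mM galactose. In each, include no oligo, a hepatotoxic gapmer and an animal-tolerated single-stranded gapmer at her usual dose. Divide background-corrected 72-hour counts by that medium's untreated count. Provided untreated and tolerated wells stay healthy, adopt galactose if the controls separate better there. Otherwise, retain glucose.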